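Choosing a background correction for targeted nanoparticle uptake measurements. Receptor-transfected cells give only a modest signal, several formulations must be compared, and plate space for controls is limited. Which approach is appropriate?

I'd use matched receptor-negative cells, ideally empty-vector transfectants, exposed to each formulation at the same dose and for the same time. Subtract that reading from the receptor-positive one. Nonspecific uptake varies with size, charge and ligand density, so one shared background can easily misrank formulations when the signal is modest.

1. Give each formulation three receptor-positive and three control wells. Add three untreated wells per cell type, shared across the plate. Eight formulations then take 54 wells, which fits within the inner 60 of a 96-well plate.

2. Subtract each cell type's untreated reading first, then take the difference between cell types. Report that difference with its uncertainty and both underlying values. Ratios become unstable when background is low, and negative differences should stay in the analysis.

3. Save space by using one nonsaturating dose and one time point, chosen in a small pilot. For fluorescent particles, one to two hours at 37 °C is a reasonable start.

4. Correct for particle brightness, and for cell number if you use a plate reader. Repeat on three days with a common reference formulation on every plate.

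5. Confirm the best two or three in a separate run using a blocking antibody or excess free ligand, starting around 100-fold over the particle-bound ligand.

Competition is the better primary correction if your control cells express the receptor themselves. An animal line's own version can count: anti-human EGFR antibodies may recognize hamster EGFR even if they miss mouse. So block the control cells too in your pilot. If uptake falls with the blocker but not an isotype control, subtracting them would remove some specific signal. Use blocked transfected cells as each formulation's control instead, which takes no extra wells.

Matched untargeted particles are better for asking what the ligand adds, but removing it can change nonspecific uptake too. I'd skip routine 4 °C controls, since cold suppresses both specific and nonspecific internalization. To exclude surface-bound particles, use a validated acid wash or quench.

If transfection is transient and you can read by flow, include a coexpressed fluorescent marker and compare marker-positive with marker-negative cells within each well. That nearly halves the wells and stops untransfected cells diluting your signal. Check once with a marker-only vector, because readily transfected cells may also take up more particles.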